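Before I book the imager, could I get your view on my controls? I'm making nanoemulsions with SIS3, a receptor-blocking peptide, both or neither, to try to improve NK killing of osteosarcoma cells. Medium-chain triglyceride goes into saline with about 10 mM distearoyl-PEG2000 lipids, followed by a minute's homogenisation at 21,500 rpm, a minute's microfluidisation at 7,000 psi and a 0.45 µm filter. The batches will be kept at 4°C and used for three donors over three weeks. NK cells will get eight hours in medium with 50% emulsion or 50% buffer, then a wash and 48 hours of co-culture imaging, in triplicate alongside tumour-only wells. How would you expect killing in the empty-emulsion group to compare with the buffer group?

The empty emulsion has nothing in it to inhibit SMAD3 or block receptors, so any difference would have to come from the carrier. Medium-chain triglyceride is fairly inert, and distearoyl-PEG lipids are poor detergents with very little free monomer. Both groups have their medium diluted by half for the same eight hours, and you wash before the NK cells meet the tumour.

Would the third donor get the same emulsion as the first, though? The droplets would have to merge or cream appreciably within three weeks. Microfluidised droplets are small enough that creaming is very slow, and 10 mM PEG lipid gives them a good steric barrier against merging. The oil is also barely soluble in water, so little will migrate from small droplets to large ones. Three weeks at 4°C is undemanding for that formulation, and I wouldn't change the plan for it.

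Your controls look right, so book the imager. Within each donor, I'd expect about the same killing with empty emulsion as with buffer.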